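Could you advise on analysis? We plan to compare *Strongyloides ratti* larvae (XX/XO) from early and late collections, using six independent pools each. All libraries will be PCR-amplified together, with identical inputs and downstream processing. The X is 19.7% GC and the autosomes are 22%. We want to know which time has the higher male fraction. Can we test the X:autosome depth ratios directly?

Batch effects would be the usual worry, but your libraries are made together. You are comparing unlike sequences after copying, which can consistently shortchange some, much as short-read assemblies can omit real genes from bacteria of extreme GC content.

Indeed, XX larvae can give ratios near 0.68, probably because their AT-richer X amplifies poorly, and so appear 64% male. Reports are mixed, so anyone wanting percentages must first check known females.

You, however, want only a ranking. A shared bias multiplies every ratio by the same factor and leaves their order intact. Go ahead with a two-sample test, treating each pool as one replicate. The time with the reliably lower ratio has the higher male fraction.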